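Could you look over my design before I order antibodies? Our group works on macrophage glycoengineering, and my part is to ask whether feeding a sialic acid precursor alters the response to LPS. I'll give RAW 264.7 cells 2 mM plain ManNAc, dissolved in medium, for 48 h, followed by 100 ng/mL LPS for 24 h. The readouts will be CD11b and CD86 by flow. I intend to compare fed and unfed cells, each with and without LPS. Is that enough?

Yes, those four groups answer your question. Sugar feeding needs more elaborate controls when the reagent is the adamantane-bearing Ac4ManNAda. At 400 µM for 48 h, that compound activates RAW 264.7 cells by itself and takes CD86 about as high as LPS does. You are feeding plain ManNAc, which has no adamantane and does not raise activation markers at your dose and duration.

Seed all four groups from the same flask at the same density, and give the unfed wells an equal volume of medium. After 48 h, add LPS to half of the fed wells and half of the unfed wells. Harvest everything together a day later, block Fc receptors, and stain with both antibodies and a viability dye. Record median fluorescence in live single cells, and repeat on independent days.

For each feeding condition, subtract the signal without LPS from the signal with it. Go ahead as designed, and read a reproducible difference between those two responses as the effect of ManNAc feeding.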